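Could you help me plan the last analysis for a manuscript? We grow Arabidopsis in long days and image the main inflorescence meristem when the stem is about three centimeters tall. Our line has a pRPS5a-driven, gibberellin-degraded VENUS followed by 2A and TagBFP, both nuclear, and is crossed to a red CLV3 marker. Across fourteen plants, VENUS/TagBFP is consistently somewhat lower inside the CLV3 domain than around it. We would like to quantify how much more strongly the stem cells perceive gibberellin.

A direct comparison would credit the whole dip to gibberellin and could overestimate stem-cell signaling. VENUS-2A-TagBFP expressed from pRPS5a has a lower ratio at the meristem center even without a degron. The reason is unestablished, and you need to measure the size of that drop in your own plants.

1. Start with a nondegradable line matching your promoter, fluorophores, linker and localization. A hormone-insensitive degron is closest, but such a construct can be silenced, so make a degron-free one as well. Check expression in meristems of the generation you will use.

2. Grow and image controls alongside the sensor with identical settings. Compute R = VENUS/TagBFP for every L1 nucleus, and register the meristems using CLV3 and the primordia.

3. Scale each control meristem to its peripheral median, then average matching positions across plants. This is your baseline, B(x). Use bins narrower than the CLV3 domain, and publish the baseline next to the sensor map.

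4. Plot signaling as C − R/B(x), using one constant above all ratios, such as 3. State that this correction is reasoned but unvalidated, and that it assumes both lines have the same multiplicative bias.

5. Base your claim on each plant's center/periphery ratio of uncorrected R. Calculate Q = sensor mean/control mean, and resample whole plants from both lines for a bootstrap confidence interval. Only a Q convincingly below one supports greater central signaling.

6. Treat both lines with gibberellin and check that only the sensor ratio falls. Add independent evidence if you can, such as a gibberellin FRET sensor, although that reports concentration while your reporter also depends on receptors.

Your stem cells may well have a real elevation on top of the artifact. If you submit before the control is ready, describe the lower ratio and say that its interpretation remains unresolved.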